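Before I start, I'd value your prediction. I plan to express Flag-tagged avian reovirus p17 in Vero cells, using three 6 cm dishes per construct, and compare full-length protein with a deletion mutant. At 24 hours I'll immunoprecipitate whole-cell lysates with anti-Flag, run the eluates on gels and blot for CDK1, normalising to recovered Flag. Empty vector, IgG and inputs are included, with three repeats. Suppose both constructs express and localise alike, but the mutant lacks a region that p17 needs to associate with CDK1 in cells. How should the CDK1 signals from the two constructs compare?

Anti-Flag should recover both proteins, and with similar expression and localisation, each has the same opportunity to meet CDK1. Normalising to Flag takes care of modest differences in recovery. Might another protein bridge p17 and CDK1? It could, but you're asking about association in cells, and deleting a required region loses CDK1 whether the contact is direct or bridged, so the comparison comes out the same. Full-length p17 should therefore bring down a clear CDK1 band, while the mutant should give a much weaker signal per unit of Flag, probably near the empty vector and IgG background, with similar CDK1 in the inputs.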